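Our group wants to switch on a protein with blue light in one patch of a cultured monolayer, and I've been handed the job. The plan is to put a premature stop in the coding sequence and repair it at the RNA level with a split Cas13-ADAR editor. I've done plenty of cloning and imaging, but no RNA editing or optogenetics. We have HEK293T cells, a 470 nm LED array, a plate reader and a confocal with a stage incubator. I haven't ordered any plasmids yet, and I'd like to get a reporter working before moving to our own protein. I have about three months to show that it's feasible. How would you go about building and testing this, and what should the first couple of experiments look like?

I'd start from a published light-inducible editor, such as padCas13, which uses Magnet dimerisers to reassemble inactive PspCas13b carrying an ADAR2 deaminase. Request both halves, the guide backbone and an intact dCas13b-ADAR2 control now, since finding your own split site could take all three months. Get or clone both wild-type and hyperactive E488Q versions of the deaminase half. Light controls only recruitment, so an overexpressed hyperactive deaminase can repair a reporter in the dark, even without a guide.

For the reporter, use mCherry followed in frame by EGFP with a tryptophan codon changed to an amber stop, which editing restores to tryptophan. Make an unmutated version too. Design three or four guides with 30 to 50 nucleotide spacers, including the full 50, each placing a C opposite the target A at a different position.

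The first experiment should test those guides with the intact editor. In 24-well plates, try 150 ng editor, 300 ng guide and 50 ng reporter, including reporter-only and non-targeting wells. Image at 48 hours and confirm editing by RT-PCR and Sanger sequencing.

Next, test the split editor with your best guide on matched lit and foil-wrapped plates, adding wells lacking each half and wells with only reporter and the deaminase half. From the morning after transfection, try about 1 mW per square centimetre, 20 seconds per minute for 24 hours, checking the medium temperature. Dark background is the likeliest problem. If the deaminase half alone gives most of it, compare the variants and try titrating that half down tenfold before redesigning guides. Choose the best light-to-dark ratio with usable signal by week six, bearing in mind that it may be only a few fold. Handle cells under red light and image GFP last, because its excitation activates the editor.

Then make the patch with a black mask directly under a glass-bottomed dish, starting with a 2 mm hole. For finer patterns, scan a confocal region at low 488 nm power every minute or so. Poly-D-lysine helps keep the cells in place. Leave the last month for your protein, choosing a tryptophan early enough that the truncated product is inactive.

Expect a response over hours, lasting until the repaired RNA and protein decay. If you need minutes, LOV2 caging of the protein is better. If RNA repair isn't essential, light-driven transcription with EL222 is a simpler fallback.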